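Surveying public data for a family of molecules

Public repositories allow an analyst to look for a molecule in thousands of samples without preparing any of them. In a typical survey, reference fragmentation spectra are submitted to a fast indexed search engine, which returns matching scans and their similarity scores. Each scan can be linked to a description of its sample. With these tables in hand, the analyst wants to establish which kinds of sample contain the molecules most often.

The returned scans are candidates, and each must be scored again in its original form before it is counted. Indexed engines compare simplified spectra, which probably lack some of the peaks that would expose a mismatch. Trusting their scores can inflate totals many times over, far beyond what browsing mirror plots can repair. The size of the effect is not well established across compound classes, so measure the fraction surviving for each reference.

Obtain each scan by universal spectrum identifier or local scan number, and withhold any that are inaccessible. Align its unfiltered peaks one-to-one with the reference, allowing about 0.02 Da for high-resolution data. For consistently scaled intensities a and b, calculate

cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²).

The upper sum takes aligned peaks, whereas the lower sums take every peak. A reasonable initial rule accepts values above 0.7 supported by at least three ions. Sample descriptions are attached only afterward, and accepted matches remain putative until confirmed with standards.

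This work can be skipped if the engine already scores raw spectra, which recomputing a random subset will reveal.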